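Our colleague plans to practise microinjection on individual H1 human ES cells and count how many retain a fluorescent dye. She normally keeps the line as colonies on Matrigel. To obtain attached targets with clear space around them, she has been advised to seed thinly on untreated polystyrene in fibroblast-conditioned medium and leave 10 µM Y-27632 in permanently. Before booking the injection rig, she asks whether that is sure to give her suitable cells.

Yes, for H1 this is an established way to obtain attached, mostly separate cells. They keep Oct3/4 and Nanog and remain able to form all three germ layers. A few small clusters will appear as density rises, and she can pass over those when choosing targets.

Her usual routine would leave her injecting into colonies. Merely adding 10 µM Y-27632 would not fix that, since colonies on Matrigel withstand that dose. Taking the plain dish but omitting the inhibitor is no better, because those who have tried find that most cells never attach.

She should dissociate the culture, seed about 10,000 cells/cm², and include the inhibitor at every feed. Passaging with trypsin-EDTA every 3–4 days limits crowding, and growth will be slightly slower than she is used to. She should also keep to conditioned medium, as practical experience with mTeSR is that it needs a coated surface.

Months of growth are possible, though with no assurance of chromosomal stability. She should add karyotype checks to any prolonged culture and book the rig.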